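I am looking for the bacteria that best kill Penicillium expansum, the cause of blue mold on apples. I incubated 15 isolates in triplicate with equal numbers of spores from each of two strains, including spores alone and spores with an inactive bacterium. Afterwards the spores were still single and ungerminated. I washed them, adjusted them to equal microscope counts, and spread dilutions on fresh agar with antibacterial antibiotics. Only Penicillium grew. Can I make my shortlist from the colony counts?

Yes, the ordinary comparison of viable counts answers your question.

Antagonist screens go astray when the score is the size of a fungal colony still growing beside its opponent. Size cannot distinguish a stalled fungus from a dead one, so such screens need an additional recovery step. You counted colonies after washing the spores and moving them to fresh medium where no bacteria grew. Your measurement is already one of recovery.

Correct each count for dilution and plated volume, then calculate survival as 100 × treated count/spores-only count. Use plates in the countable range, and report blank plates as below the detection limit. Check that the triplicates agree and that each promising isolate lowers survival clearly more than the inactive bacterium does.

Keep a column for each Penicillium strain, since their susceptibility may differ, and favor isolates with low survival in both. After checking identity and safety, try those on wounded apples, because killing spores in a tube does not establish protection in storage.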